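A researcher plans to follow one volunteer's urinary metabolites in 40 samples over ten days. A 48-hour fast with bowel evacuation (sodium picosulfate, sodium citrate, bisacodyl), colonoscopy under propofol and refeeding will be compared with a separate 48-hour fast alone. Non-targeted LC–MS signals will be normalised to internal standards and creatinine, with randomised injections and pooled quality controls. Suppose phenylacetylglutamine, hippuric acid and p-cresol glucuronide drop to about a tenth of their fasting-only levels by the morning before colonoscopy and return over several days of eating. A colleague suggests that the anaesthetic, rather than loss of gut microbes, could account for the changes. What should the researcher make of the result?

Gut bacteria convert aromatic amino acids and plant compounds into phenylacetate, p-cresol and benzoate, which the host conjugates and excretes within hours. Urinary levels of these conjugates therefore follow recent colonic production, and emptying the bowel should lower them quickly.

For propofol to explain the fall, it would have to be given before the fall occurred. Here the metabolites are already down about tenfold by the morning before colonoscopy, when the volunteer has received none. Propofol conjugates will appear in later urine, but a brief dose is mostly cleared within a day or so and is a poor explanation for a recovery lasting several days. Lack of food is accounted for by the fasting-only comparison.

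The researcher can set the anaesthetic aside and conclude that, in this volunteer, evacuation sharply reduced all three metabolites beyond the effect of fasting. That supports their dependence on colonic microbial metabolism, with levels falling as bacteria and their substrates are flushed out and returning as fermentation resumes.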